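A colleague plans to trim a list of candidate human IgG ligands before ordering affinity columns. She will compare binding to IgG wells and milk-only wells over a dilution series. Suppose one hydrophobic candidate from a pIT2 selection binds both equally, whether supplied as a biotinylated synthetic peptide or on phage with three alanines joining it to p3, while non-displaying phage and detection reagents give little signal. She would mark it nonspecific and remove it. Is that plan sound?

Yes, it is. Rejection is premature when a hydrophobic peptide has been seen to stick only on pIT2's 27-residue His/myc linker. That linker is known to make one selective IgG ligand look sticky, and such cases deserve a retest on a short spacer. Here, however, the candidate fails to distinguish IgG from milk in two forms that lack both the long linker and its tags. One of them involves no phage at all. The linker cannot account for that behaviour, and the quiet controls argue against a general assay fault.

She should finish the review in the ordinary way. For each format, she should subtract the appropriate blank and plot IgG and milk signals against concentration. She should compare the curves below saturation, where a preference would be visible, and file them with the control readings and a description of each construct.

With the curves overlapping as supposed, further cloning is unwarranted. She should record the peptide as nonspecific and spend the column budget on the remaining candidates.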